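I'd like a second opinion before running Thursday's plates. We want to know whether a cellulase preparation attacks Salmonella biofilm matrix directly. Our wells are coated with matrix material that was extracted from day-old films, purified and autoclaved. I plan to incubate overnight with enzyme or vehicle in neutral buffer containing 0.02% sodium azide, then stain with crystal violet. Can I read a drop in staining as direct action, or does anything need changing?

Your design is fine, including the 0.02% azide. The dose becomes a concern when azide is supposed to arrest a living, established biofilm. Those cells can stay responsive at preservative levels, and silencing them may take around 6%, confirmed by following luminescence. Otherwise, bacteria leaving under their own power can be mistaken for matrix breakdown.

Your coating is purified and autoclaved, so it contains no living cells to respond. The azide only has to discourage stray contaminants overnight, which is its ordinary job. Raising it would add hazard and salt for no benefit.

Run replicate enzyme and vehicle wells, with uncoated blanks and a heat-inactivated enzyme control. Rinse away the buffer before staining, particularly if you dissolve the dye in acetic acid. Subtract the blanks, divide the enzyme absorbance by the vehicle absorbance, and multiply by 100 to get the percentage left.

A loss specific to active enzyme supports direct action on this material. Report it as a result for extracted matrix, since processing can change how accessible the polymers are.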